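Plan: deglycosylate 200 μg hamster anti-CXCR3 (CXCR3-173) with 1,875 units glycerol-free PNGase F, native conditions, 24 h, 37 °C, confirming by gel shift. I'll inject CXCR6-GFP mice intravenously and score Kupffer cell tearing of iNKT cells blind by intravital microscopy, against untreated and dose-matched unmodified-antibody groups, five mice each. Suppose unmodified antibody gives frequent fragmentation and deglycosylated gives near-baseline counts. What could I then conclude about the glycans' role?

A 200 μg dose is about 1.3 nmol of IgG, giving roughly 1 μM in a mouse's plasma. That is far above the nanomolar concentrations at which a useful antibody typically occupies its target.

One concern is that the incubation damages the antibody so that it no longer coats iNKT cells. At this excess, nearly all binding activity would have to disappear. IgG ordinarily tolerates a day at 37 °C, PNGase F is not a protease, and removing Fc glycans generally preserves antigen binding and short-term circulation. Substantial cleavage would also show on the gel. Failure to coat is therefore unlikely, and staining iNKT cells with the treated antibody would confirm binding easily.

The enzyme also enters the mouse unless removed. However, it amounts to roughly micrograms at most, is diluted into more than a millilitre of blood, and meets tens of milligrams of plasma glycoprotein. Since it needs hours to act on folded proteins in the tube, disabling Kupffer cell receptors during imaging is implausible.

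Incomplete digestion could leave some active antibody, but that would preserve fragmentation and cannot explain near-baseline counts.

The result would support the conclusion that the antibody's N-linked glycans are required for efficient Kupffer cell tearing of iNKT cells at this dose. The likeliest explanation is that the Fc glycan maintains the structure needed to engage Fcγ receptors. The experiment would not identify the receptor, exclude a contribution from complement, or show that Kupffer cells recognize the sugars directly.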